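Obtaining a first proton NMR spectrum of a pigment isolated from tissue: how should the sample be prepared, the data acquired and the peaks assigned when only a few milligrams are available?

I would start with 1 to 3 mg in a good 5 mm tube on the highest field instrument available, ideally with a cryoprobe. Test solubility on a speck first. CDCl3 suits carotenoids, acetone-d6 suits chlorophylls, and DMSO-d6 suits most polar pigments, although methanol-d4 makes recovery easier. Anthocyanins usually need acidified methanol. If nothing dissolves it, as often happens with melanin, consider solid-state NMR or chemical degradation.

Check purity by TLC or LC-MS, dry under vacuum overnight and protect from light. Use glassware to avoid plasticisers, and pass chloroform through basic alumina for acid-sensitive pigments. Dissolve in 0.55 mL and remove any particles. Below a milligram, use about 0.18 mL in a 3 mm tube or 0.3 mL in a solvent-matched Shigemi tube.

At 298 K, tune, shim and collect 64 to 128 scans with a 30 degree pulse, a 3 second acquisition and a 2 second delay. Cover about -5 to 17 ppm to catch porphyrin NH and hydrogen-bonded OH signals. Doubling signal to noise takes four times the scans. Apply 0.3 Hz line broadening, correct phase and baseline, and reference to residual solvent (7.26 ppm for chloroform, 2.50 for DMSO). For accurate integrals, allow five times the longest T1 between pulses.

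Mark solvent, water and contaminants first, ideally against an extraction blank. Signals near 0.9 and 1.25 ppm often come from tissue lipids. Then sort the rest by shift, integral and coupling, expecting most aromatic and conjugated alkene protons at 6 to 8.5 ppm and sugar or methoxy protons at 3 to 5.5. Use COSY and HSQC to build fragments and an overnight HMBC to join them, checking against accurate mass, UV-visible data and published shifts in the same solvent.

If your pigment is neuromelanin, 48 hours of very slow stirring in DMSO-d6 dissolves just enough to see with water suppression and thousands of scans. Loosely associated compounds can mimic its signals, so re-extract the pellet and run a diffusion (DOSY) spectrum before assigning, and distrust peaks that wash out or diffuse fast.

Broad peaks often mean aggregation, so try dilution or gentle warming. Leave any D2O exchange until last, since it removes OH and NH signals.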